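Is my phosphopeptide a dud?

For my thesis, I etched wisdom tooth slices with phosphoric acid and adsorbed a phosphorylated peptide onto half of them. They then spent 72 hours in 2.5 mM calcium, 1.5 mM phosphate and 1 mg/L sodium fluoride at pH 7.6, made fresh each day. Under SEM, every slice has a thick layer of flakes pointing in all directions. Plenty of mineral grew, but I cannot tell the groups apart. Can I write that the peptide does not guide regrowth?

Not yet, because a good template can look exactly like that in your buffer. The thick layer on the uncoated slices is the clue. At such high supersaturation, spontaneous precipitation probably outruns growth directed by the surface, and a little fluoride will not necessarily rescue it.

The main fix is to repeat the experiment in artificial saliva and allow about six days. Note its ingredients, change it daily at 37 °C, and pull some slices on day three. Include uncoated and unphosphorylated-peptide slices, which should stay almost bare.

Beforehand, warm a tube of medium alone for a day. Sediment or increasing extinction at 405 nm means you should reduce calcium, phosphate or pH and try again.

Judge the peptide by whether fractured slices show aligned crystals continuing from the enamel. Back that up by nanoindentation, using (treated − etched)/(sound − etched) for the fraction of hardness restored.

The explanation is not proven, since artificial saliva may also contain crystallization inhibitors. Running your original buffer alongside will at least show whether the medium changed your answer.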